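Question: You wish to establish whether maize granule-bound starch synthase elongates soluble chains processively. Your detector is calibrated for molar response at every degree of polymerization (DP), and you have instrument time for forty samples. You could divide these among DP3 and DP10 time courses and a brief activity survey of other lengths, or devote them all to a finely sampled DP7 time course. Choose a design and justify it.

Model answer: Unequal detection of long and short chains might distort the profiles, but the calibration removes that concern. The designs really differ in whether they assume that a substrate behaves like its successors. In any sequence of reactions, a slow step followed by faster ones leaves little intermediate and a surprising amount of late product. That is also the signature of a processive enzyme.

If the maize enzyme prefers DP8 to DP7, the single time course would thus overstate processivity, and closer sampling would not correct an analysis that assumes equal rates. This is plausible because its barley counterpart looks distributive on short chains, accumulates DP7, and is almost three times as active on DP8, from which length it appears processive. With no known cause, that pattern is only a possibility in maize.

I would choose the divided design, which tests for it. I would survey initial rates first, at equal, subsaturating acceptor concentrations, to check that DP10 lies at or above any jump. I would then follow DP3 and DP10 at 5 mM with 7.5 mM ADP-glucose, stopping before donor depletion. Each profile would be compared, at matched glucose incorporation, with a distributive simulation using the surveyed rates. Finally, I would extrapolate the fraction of DP10 products with multiple additions to zero conversion, taking a positive intercept as support for processivity at that length.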